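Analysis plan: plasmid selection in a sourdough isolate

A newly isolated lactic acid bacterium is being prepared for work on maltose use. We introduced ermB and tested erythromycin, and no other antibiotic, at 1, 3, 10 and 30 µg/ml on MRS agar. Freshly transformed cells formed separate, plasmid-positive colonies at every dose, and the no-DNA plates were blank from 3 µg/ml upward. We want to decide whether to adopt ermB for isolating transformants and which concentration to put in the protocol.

We will adopt ermB and specify 10 µg/ml erythromycin on MRS agar. Related drugs, broth comparisons and finer dilutions are worth testing when a gene appears to fail, because one unsuitable condition can get a useful marker discarded. Here, the first drug already separates confirmed transformants from untransformed cells across a tenfold range, so further screening would not change the decision. The chosen dose leaves about a threefold margin on either side. Routine transformations will retain a no-DNA plate, and the report will state that ermB is usable with erythromycin on this agar.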